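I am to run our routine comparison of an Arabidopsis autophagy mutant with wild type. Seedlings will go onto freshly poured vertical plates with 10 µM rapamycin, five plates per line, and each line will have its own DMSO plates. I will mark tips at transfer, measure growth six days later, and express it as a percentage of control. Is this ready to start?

The obvious objection is that the mutant may grow slowly anyway, but its own controls cover that.

I am less comfortable letting one late number represent a response whose duration I don't know. Anything that subsides early will look small. Mangabey blood cells make a brief burst of interferon, and can seem barely responsive if one starts trapping it for staining too late.

My burst would be the inhibition itself, which at this rapamycin dose can vanish after a day or two on plates, conceivably by precipitation. Two days at 30% inhibition would average out to about 10%, and I could miss a real difference between the lines.

So I will amend the plan and mark the tips every 24 hours. For each line and day, I will divide mean growth on drug by mean growth on DMSO. I will compare genotypes over one window in which inhibition persists, probably the first two days, and report recovery time separately.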